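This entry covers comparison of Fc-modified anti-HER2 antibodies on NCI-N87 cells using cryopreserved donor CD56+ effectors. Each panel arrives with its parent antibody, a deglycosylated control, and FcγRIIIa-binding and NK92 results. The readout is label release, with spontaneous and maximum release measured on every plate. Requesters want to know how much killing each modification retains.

Lysis in these wells combines natural killing with antibody-driven killing. Primary cells need so little antibody that even a deglycosylated control, negative in earlier screens, can contribute.

1. Rest effectors overnight and use five per target for three hours, keeping donors comparable.
2. Titrate everything, including the control, tenfold from 0.0001 to 1,000 ng/ml. The control may shift roughly 200-fold yet reach about 40% of parental lysis. That estimate has a narrow basis, so measure it here.
3. Compute 100 × (sample − spontaneous)/(maximum − spontaneous), then subtract lysis by effectors without antibody. Never subtract the deglycosylated signal, because it can contain Fc-dependent killing.
4. Fit four-parameter logistic curves, checking that the parent has both plateaus. Compare log EC50 differences and maximum lysis ratios within donors, because donors vary.
5. Where a plateau is missing, report top-dose lysis and the shift at equal lysis, since fitted values are extrapolations.
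6. Record the control as silent only where it matches baseline. Investigate activity with CD16 blockade and a purity check, because 0.5% glycosylated carryover could explain it.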